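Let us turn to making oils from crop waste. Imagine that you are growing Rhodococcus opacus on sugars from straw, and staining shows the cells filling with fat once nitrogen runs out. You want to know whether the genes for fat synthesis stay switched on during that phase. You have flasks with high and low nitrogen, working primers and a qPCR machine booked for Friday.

Many of you, hearing that this organism is wrapped in mycolic acids, will reach for steel beads. Expect empty lanes or smears if you do, the smears probably from shearing. Others will try a little lysozyme for fifteen minutes and conclude that the enzyme is useless.

What you need is a lot of it, for longer. Write down forty milligrams per milliliter, thirty-seven degrees and one hour. Use a hundred microliters on about ten milligrams of wet cells, and add no detergent. Then put in the lysis buffer from a silica kit, run the column and remove DNA with DNase. That route rarely fails, whereas finishing with TRIzol usually does.

Why so much enzyme? Lysozyme is positively charged, and negatively charged polymers outside the cell might soak it up, although that idea is untested.

Experience with the recipe is still narrow, so check your straw-grown cells on a gel for two clean ribosomal bands. And if the expression difference is subtle, compare with cells stabilized at harvest, because messages may change during that warm hour.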